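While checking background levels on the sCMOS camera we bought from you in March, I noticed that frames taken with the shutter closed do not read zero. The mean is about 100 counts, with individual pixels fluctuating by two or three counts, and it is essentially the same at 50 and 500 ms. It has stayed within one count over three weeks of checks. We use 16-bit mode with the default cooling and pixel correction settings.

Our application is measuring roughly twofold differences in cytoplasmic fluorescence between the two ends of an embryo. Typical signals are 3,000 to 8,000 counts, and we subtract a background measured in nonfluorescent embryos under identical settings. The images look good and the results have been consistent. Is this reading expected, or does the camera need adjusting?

Yes, that reading is expected, and the camera needs no adjustment. The 100 counts are a deliberate electronic offset, added so that noise can fluctuate in both directions without being clipped at zero. The variation of two or three counts is normal read noise. Getting the same mean at 50 and 500 ms shows that dark current is negligible at these exposures, and staying within one count over three weeks shows a stable baseline.

Your background from nonfluorescent embryos already includes this offset, along with autofluorescence and stray light, so please do not subtract another 100 counts. Just continue subtracting the background from each end before taking the ratio. At 3,000 to 8,000 counts, read noise is about 0.1% of the signal or less and has no practical effect on a twofold difference.

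You can keep your current settings and reduce the dark checks to an occasional one. Remeasure the embryo background if you change exposure, illumination, binning or readout mode.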